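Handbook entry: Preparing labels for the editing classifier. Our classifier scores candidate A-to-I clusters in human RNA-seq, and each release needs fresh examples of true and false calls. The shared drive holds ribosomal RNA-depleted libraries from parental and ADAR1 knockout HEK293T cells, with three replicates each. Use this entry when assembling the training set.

1. Add ADAR1/ADAR2 double knockout libraries. ADAR2 alone can maintain almost half of clustered Alu editing, chiefly intronic, so negatives drawn from ADAR1 knockout survivors teach the model to reject real editing.
2. Label well-covered clusters positive if G/(A+G) drops at least 85% in the double knockout, and negative if essentially unchanged. Omit intermediates, because they are ambiguous.
3. Use the single knockout only to annotate ADAR1 dependence.
4. Check its residual editing by comparing editing-type cluster counts with C-to-T and G-to-A controls, because findings vary between laboratories.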